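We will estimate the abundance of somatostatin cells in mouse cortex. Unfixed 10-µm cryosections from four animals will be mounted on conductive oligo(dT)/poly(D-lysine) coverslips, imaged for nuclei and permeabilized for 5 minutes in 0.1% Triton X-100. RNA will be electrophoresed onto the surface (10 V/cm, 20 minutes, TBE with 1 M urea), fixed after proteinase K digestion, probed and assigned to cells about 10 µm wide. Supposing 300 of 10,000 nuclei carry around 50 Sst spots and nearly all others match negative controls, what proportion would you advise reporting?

Report about 3% of nucleated cells in the sampled cortex as Sst-positive, with the variation among the four animals as your measure of uncertainty.

Sideways diffusion during transfer would matter if it carried RNA about a cell width, making neighbours look positive. However, the RNA has at most 10 µm to travel, the field drives it towards the surface, and the coating holds it on arrival, so it is not wandering freely for 20 minutes. Your counts are the stronger evidence. Substantial spreading would surround each bright cell with neighbours carrying intermediate counts, whereas you have one group with around 50 spots and nearly everything else at background. Losing a few spots across a boundary would not change those calls.

The value is also biologically reasonable. Somatostatin cells make up roughly 5% of cortical neurons, and your denominator includes glial and vascular nuclei, which lowers the proportion. State it as 300 of 10,000 nuclei so that readers do not take it for a percentage of neurons.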